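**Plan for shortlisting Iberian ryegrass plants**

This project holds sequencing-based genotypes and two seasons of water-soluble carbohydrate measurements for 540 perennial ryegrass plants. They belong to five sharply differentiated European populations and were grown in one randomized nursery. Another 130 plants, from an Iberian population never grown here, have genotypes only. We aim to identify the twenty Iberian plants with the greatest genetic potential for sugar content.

1. Season, block and assay batch effects will be removed without centering populations on their own means.
2. The shortlist will come from predicted u in y = μ + u + e, where Var(u) = Gσ² and G holds marker relationships among all 670 plants. The sole fixed term will be μ.
3. Origin and principal component scores will be omitted by default. Fitting origin sacrifices between-population information and generally makes rankings inside an unobserved population somewhat worse. Component slopes are unshrunk and, though often harmless, sometimes erase much of the accuracy.
4. This pattern may not hold everywhere, as findings vary among programs. The analyst will therefore train each specification on four populations and correlate predictions with sugar content in the fifth, rotating through all five. Replacing the default requires consistent gains, with both the mean and the largest loss examined. Agreement under random splitting will not count, because test plants then have their own population in training.
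5. We will inspect G after deducting its leading components and label the shortlist low-confidence if Iberian plants retain few ties to the nursery plants.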